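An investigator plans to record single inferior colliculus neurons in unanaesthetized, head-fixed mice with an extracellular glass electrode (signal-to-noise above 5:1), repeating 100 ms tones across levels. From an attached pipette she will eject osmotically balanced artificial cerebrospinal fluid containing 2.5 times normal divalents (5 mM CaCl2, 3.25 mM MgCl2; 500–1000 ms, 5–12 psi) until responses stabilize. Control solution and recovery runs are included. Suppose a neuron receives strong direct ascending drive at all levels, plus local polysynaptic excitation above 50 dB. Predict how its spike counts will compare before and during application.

Your prediction rests on raised divalents screening membrane surface charge and increasing spike threshold. A polysynaptic pathway fails readily because each intervening local neuron must reach that higher threshold, whereas a strong direct input usually still fires its target.

One concern is that the recorded neuron also becomes less excitable, or that transmitter release changes. However, calcium and magnesium oppose each other at release sites, and raising both proportionally limits the net change. Erasing the direct response would require it to be marginal, and you specify strong drive. I would expect at most a modest loss, mainly near acoustic threshold.

The solution could also remove local polysynaptic inhibition and thereby increase firing. That would have to outweigh the lost excitation, and nothing in the circuit you describe suggests it does.

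Expect spike counts to stay about the same up to 50 dB and to fall below control above 50 dB, with the gap reflecting how much local excitation was recruited. The neuron will still respond to loud tones through its direct input, so its rate-level curve will be flatter or plateau earlier. Control solution should have little effect, and the extra high-level spikes should return during recovery.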